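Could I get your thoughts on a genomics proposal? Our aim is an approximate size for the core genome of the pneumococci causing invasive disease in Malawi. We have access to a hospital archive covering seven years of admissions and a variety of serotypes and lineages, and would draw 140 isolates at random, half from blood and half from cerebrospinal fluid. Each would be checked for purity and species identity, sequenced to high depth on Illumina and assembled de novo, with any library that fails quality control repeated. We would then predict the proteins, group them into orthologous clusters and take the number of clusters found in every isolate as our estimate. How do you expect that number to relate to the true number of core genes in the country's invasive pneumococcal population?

A gene enters the final count only if it is present in every sampled isolate and then survives sequencing, assembly, prediction and clustering every time. Sampling can leave too many genes in the count, whereas processing mostly removes them.

The sampling concern is that the shared set can only shrink as genomes are added, so 140 might be too few. A gene present in a fraction p of the population appears in all 140 with a probability of about p raised to the power 140. That is less than 0.1% for a gene at 95% prevalence, about 6% at 98%, and about 25% at 99%. The genes wrongly retained are thus almost entirely ones that are nearly universal anyway. Repeated clones and a single hospital reduce the effective diversity, but seven years of varied lineages should reach well into the flat part of the curve. A large overestimate would require common lineages, absent from the archive, that lack hundreds of otherwise universal genes, which is unlikely.

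In the other direction, a true core gene can be broken at a contig end, missed by the gene caller or split between clusters, and one such failure excludes it. Independent failures at one per thousand calls would remove roughly 13% of the core. With deep sequencing, purity checks and repeated libraries, however, failures should mostly be concentrated in a minority of short or repetitive genes. Mapping reads against clusters found in 138 or 139 isolates would measure this loss.

The count should therefore be a reasonable approximation to the population's core, probably somewhere around 1,200 to 1,500 clusters as a rough expectation. It will be somewhat above the number present in literally every invasive isolate in Malawi, and somewhat below a core defined at 95–99% prevalence. For an approximate size, 140 isolates are enough.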